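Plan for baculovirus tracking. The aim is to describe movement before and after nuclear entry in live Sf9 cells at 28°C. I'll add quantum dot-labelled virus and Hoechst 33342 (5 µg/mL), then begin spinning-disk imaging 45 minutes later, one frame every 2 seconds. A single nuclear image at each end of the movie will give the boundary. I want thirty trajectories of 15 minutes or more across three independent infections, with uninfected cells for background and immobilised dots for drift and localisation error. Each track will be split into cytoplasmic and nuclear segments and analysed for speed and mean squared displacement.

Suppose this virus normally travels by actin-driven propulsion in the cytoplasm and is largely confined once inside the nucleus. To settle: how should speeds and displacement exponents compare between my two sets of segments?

Let's sketch a track and ask what changes along it besides the compartment. Nuclear segments come later, so could accumulating Hoechst damage masquerade as confinement? It would have to shut down motility within roughly an hour. At 5 µg/mL we have an ordinary live-staining dose, and the main hazards are longer exposure and repeated violet illumination. We take only two nuclear images, so dying cells are an unlikely explanation. Continued fast cytoplasmic movement late in the movie would confirm that.

Next, localisation error won't affect both sets equally. Actin propulsion at roughly 0.1 to 0.3 µm/s gives steps of 200 to 600 nm, well above a likely error of a few tens of nanometres. Confined steps may approach that floor, which inflates nuclear speed and flattens the short-lag exponent. Our immobilised dots estimate the floor, somewhat optimistically, but it is too small to erase the contrast.

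Finally, we're taking the dots to be on the nucleocapsid, as following nuclear entry requires. An envelope-only label would stay behind at endosomal fusion, so we should confirm which we have.

With the capsid labelled, we expect cytoplasmic segments to be clearly faster, probably severalfold, with exponents above 1, roughly 1.5 to 2 during runs and lower where pauses or docking are included. Nuclear segments should be slow, with exponents below 1 and mean squared displacement approaching a plateau. We should fit both over the same lags, subtract the noise offset, and exclude stretches where the two boundary images disagree about the compartment.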